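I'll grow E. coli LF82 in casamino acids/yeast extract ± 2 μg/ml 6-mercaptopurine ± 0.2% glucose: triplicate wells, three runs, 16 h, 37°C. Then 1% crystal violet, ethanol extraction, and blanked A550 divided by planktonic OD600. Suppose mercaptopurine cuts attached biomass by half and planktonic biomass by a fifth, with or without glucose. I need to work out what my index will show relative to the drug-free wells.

An LF82 cell entering the well takes up mercaptopurine through purine salvage, divides, and either attaches or stays suspended. By 16 h it has probably been in stationary phase for hours, and with glucose it may also have acidified its surroundings. Rinsing and staining then record the material accumulated on the wall, so brief handling should not erase the drug's effect.

A stressed cell might elongate or change its polysaccharide output, altering light scattering or dye binding. However, cancelling the expected decrease would require stain per unit attached biomass to rise by 60%, or OD per unit planktonic biomass to fall by nearly 40%. OD follows biomass more closely than cell number, and mild growth inhibition is unlikely to cause such a shift. The stated changes are also already in biomass, including any attached matrix.

With both readings blanked and within their linear ranges, the relative index is 0.5 divided by 0.8, or 0.625. Treated wells should therefore show about 63% of the matching drug-free value, a fall of roughly 38%, with or without glucose. Glucose may shift the baseline, but not this ratio. The fall is less than 50% because the index discounts the reduced planktonic growth.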